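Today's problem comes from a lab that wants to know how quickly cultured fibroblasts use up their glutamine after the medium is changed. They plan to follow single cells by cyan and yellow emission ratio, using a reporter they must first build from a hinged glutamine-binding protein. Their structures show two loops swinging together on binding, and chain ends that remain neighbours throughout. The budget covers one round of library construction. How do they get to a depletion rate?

Spend that one library on the chain ends, and cross every native and circularly permuted donor with every such acceptor. You will get no rate without a responsive sensor, and this is your better bet for finding one.

I know those swinging loops look inviting. But put a whole fluorescent protein into each, and the clamp may no longer fold or shut. Meanwhile, neighbouring ends can twist. FRET depends on dipole orientation as well as distance, and permutants let you sample different orientations. Rotation is the probable explanation, and the comparative evidence is slim, so keep loops as your fallback.

Take spectra with and without glutamine, and keep clones whose two peaks move reproducibly in opposite directions. Try three, five and seven residues in each linker independently, then confirm a reversible change in donor lifetime.

Now for the rate. Titrate glutamine, competitors and mixtures, because fusion can change selectivity. Recalibrate in the cytosol. Only then convert ratios into concentrations and take the slope against time, which gives you net depletion.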